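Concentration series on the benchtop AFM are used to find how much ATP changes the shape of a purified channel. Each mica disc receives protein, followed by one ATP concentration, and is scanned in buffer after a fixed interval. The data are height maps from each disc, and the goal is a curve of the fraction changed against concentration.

The customary polylysine coating steadies particles but can suppress their response, inflating the apparent ATP requirement.

1. Pretreat uncoated discs for 30 minutes with 1 M KCl, 10 mM Tris-HCl, pH 8.0, then rinse, to favor loose adsorption.
2. Score mobile particles too, since stationary ones may be restrained. Use a supported bilayer if they detach.
3. Align and average about ten per dose at the same elapsed time to restore detail.
4. Repeat one dose on polylysine with identical pH and ATP delivery, because evidence for the surface effect is limited.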